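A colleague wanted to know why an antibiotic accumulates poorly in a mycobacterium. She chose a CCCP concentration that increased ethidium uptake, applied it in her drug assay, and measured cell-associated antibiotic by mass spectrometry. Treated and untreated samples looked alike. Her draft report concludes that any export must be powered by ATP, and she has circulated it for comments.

Validating CCCP on a dye and then applying it to a drug is customary, but it assumes that both compounds will respond alike. Drug levels can stay flat even where genetic evidence points to a proton-driven family. Support for this exception is limited, yet it undermines her inference about ATP. The draft should say only that no CCCP effect was detected.

To resolve the question, she should deplete transporters from several families for 18–24 hours, with a non-targeting control. Half of every culture should spend an hour in 4% paraformaldehyde before drug exposure. She can then express accumulation as pellet signal divided by both initial medium signal and optical density, using internal-standard correction.

Because fixation moves the baseline, live and fixed samples each need their own depleted/undepleted ratio. If replicates show only the live ratio exceeding one, efflux is favored. If both do, permeability is implicated. Fixed ethidium controls must ignore CCCP while still revealing a known wall defect.

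She should finish by comparing active and inactive complements at similar expression. The readout must be accumulation, since inactive protein can partly rescue growth.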